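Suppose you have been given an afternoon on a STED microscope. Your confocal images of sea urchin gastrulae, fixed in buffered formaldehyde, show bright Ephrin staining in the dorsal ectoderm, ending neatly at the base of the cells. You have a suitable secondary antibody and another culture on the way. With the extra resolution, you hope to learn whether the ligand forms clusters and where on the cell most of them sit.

Your most important decision comes before the microscope. These cells send actin-containing threads, called cytonemes, up to 15 µm into the blastocoel, and most Ephrin signal lies on them. Ordinary formaldehyde loses them, as does cold methanol. The cell bodies still stain convincingly, so you would make a very sharp map of a minority of the ligand.

Fix the new culture in PEM, which probably protects the threads by removing calcium and stabilizing the cytoskeleton. Start with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Drain the embryos well, since seawater calcium uses up EGTA, and give them at least 20 volumes for 20 minutes at room temperature. Wash gently before staining.

Those concentrations are conventional, and the evidence for PEM is qualitative. So before your session, stain spare embryos with phalloidin and look for long basal threads, with seawater formaldehyde as your comparison. Then image the ectoderm in profile, include at least 15 µm of cavity, and confirm that the Ephrin-positive threads contain actin.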